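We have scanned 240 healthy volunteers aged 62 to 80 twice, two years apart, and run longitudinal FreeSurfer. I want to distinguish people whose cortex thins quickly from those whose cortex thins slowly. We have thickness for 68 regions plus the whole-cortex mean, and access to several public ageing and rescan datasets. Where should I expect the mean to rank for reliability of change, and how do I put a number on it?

Expect it near the median region or slightly above. First place seems natural because averaging cancels noise, but averaging also cancels real regional differences in thinning. Both shrink by roughly the same proportion, leaving their ratio little changed.

1. Estimate slope variance, S, from comparable adults with at least four scans over more than four years. Remove nonlinear age trends, sex and scanner effects, fit individual slopes in percent per year, and take their variance. Your own two-year slopes are mostly noise, so they cannot supply S.
2. Estimate error variance, E, as half the variance of percentage differences between rescans days to weeks apart. Process these longitudinally too.
3. Calculate S/(S + E/T) for all 69 measures. T sums the squared deviations of scan times from their mean, so yours is 2.
4. Repeat with different source cohorts for both components, because exact rankings transfer poorly.

Whatever its rank, the mean will probably have reliability below about a quarter. Bringing your volunteers back at year six would help far more than changing the measure.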